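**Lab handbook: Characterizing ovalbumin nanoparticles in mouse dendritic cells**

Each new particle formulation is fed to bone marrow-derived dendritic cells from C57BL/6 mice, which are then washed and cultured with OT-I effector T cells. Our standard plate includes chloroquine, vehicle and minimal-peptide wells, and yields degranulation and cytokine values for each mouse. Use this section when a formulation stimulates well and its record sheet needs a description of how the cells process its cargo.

A T cell signal arises from both the epitope a cell generates and the MHC-I available to display it. A drug can reduce either. In human monocyte-derived cells, chloroquine at 25 µM for three hours can lower HLA-A2 while peptide controls look normal. That evidence is slim and may not carry over to mice, so we check directly.

1. **Stain H-2Kb after every inhibitor.** Match the assay's concentration, timing and activation state. For each mouse, divide background-subtracted fluorescence with drug by the vehicle equivalent. This step matters most, because T cell controls can conceal MHC-I loss.
2. **Weaken the peptide control.** Titrate it to the particle response and compare drug with vehicle there, since excess peptide probably saturates OT-I cells. If this response and H-2Kb both hold, the confound is unlikely.
3. **Limit the claim when H-2Kb is reduced or unknown.** Record drug sensitivity and state that impaired processing is indistinguishable from reduced MHC-I availability. More mice would repeat the same bias, and bafilomycin needs the same scrutiny.
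4. **Map routes with drugs that spare H-2Kb and viability.** Begin with epoxomicin (0.25 µM), MG132 (10 µM) and cathepsin S inhibitor (5 µM), each present from 30 minutes before the three-hour pulse until its end. Inhibition by both proteasome drugs suggests cytosolic processing. Confirm through TAP blockade or a cytosolic export assay, because inhibitors are indirect evidence.
5. **Duplicate the plate with 100 ng/ml LPS added alongside particles.** TLR4 stimulation can make the same cargo proteasome-dependent, so record a route for each state. Whether this happens must be established for each formulation. Skip overnight priming, which can alter uptake receptors.
6. **Read early and late.** Score CD107a/b after a 45-minute coculture begun straight after washing, because reversible drugs wear off. Overnight interferon-γ can reveal LPS enhancement that degranulation misses.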